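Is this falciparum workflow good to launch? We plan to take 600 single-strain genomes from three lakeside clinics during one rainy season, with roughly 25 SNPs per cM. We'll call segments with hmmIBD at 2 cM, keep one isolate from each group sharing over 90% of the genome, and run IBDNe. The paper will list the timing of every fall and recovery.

Best answer: Look at what lies just below your similarity threshold. Pairs can be far from identical and still be wildly atypical of a population. When such pairs feed one overall fit, the resulting error can surface at a point that gives no hint of its origin.

Sibling parasites often share 25 to 50%, so yours will all stay in. Segments from a common ancestor less than 1.5 generations ago can help produce a dip around 20 generations ago, which your paper would list as a fall and recovery. People tend to blame bad calls near 2.5 cM, the average length for that age, but the dip can occur with accurate calls. The support comes from limited simulations, and other labs get mixed results, so find out whether it applies to you.

Before launching, simulate a smooth history with your sample size, map and markers, keeping the genealogies. Run IBDNe on true and called segments, then repeat without the true segments younger than 1.5 generations and the calls overlapping them in the same pairs. Use that simulation to calibrate pruning at several sharing thresholds down to 25%. Pruning is only an unvalidated stand-in for knowing segment ages, and too much can inflate recent estimates. Leave the minimum at 2 cM, since 4 cM keeps the relatives' segments while making older estimates less precise or too low. In the paper, give the broad trend, and describe an uncorroborated dip near generation 20 as a possible artifact of close relatives.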